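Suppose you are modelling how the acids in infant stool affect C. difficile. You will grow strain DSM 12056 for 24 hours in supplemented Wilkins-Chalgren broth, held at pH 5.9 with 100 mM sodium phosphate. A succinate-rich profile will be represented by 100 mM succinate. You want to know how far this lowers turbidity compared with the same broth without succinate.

**1. What should you expect, and what would it say about succinate?**

Expect to lose roughly three quarters of the turbidity. That belongs to the combination, because under these conditions neither succinate nor phosphate reduces growth alone. A healthy phosphate-only control would therefore lead you to blame succinate for an effect that requires both.

**2. Which design reveals this?**

Prepare 0, 10, 50 and 100 mM phosphate, each with and without succinate, and calculate the fraction of growth retained within each pair. Record initial and final pH, because drift can distort the weakly buffered pairs. A fraction that changes with phosphate at comparable pH shows an interaction. Also run a pair with NaCl replacing phosphate at equal ionic strength, a possible but unproven cause.

**3. Which value belongs in the infant model?**

Use one that the buffer has not altered. Try the lowest concentration that limits drift to about 0.2–0.3 units. There is no guarantee that 10–50 mM will serve, so accept its value only after seeing that pH holds and the extra inhibition is gone.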